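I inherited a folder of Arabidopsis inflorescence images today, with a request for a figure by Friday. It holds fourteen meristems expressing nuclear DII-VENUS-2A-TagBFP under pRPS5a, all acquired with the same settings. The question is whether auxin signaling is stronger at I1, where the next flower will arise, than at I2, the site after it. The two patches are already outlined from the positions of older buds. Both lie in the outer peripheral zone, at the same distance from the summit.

My first thought is to take the patch with less VENUS per TagBFP as the one with more signaling. Is there a reason that would fail here? I know that this promoter and fluorophore combination reads low at the center of the meristem even with the degron removed. If I had been asked about stem cells versus the flank, I would need to map a nondegradable line first, or I could mistake that dip for auxin.

But both patches are in the outer periphery, at equal radius. The baseline is nearly even there, and no central nuclei contribute to either value. I can use the plain ratios.

First, I will segment nuclei on TagBFP, so that I keep the cells whose VENUS has almost disappeared. I will retain only L1 nuclei and exclude any that are saturated or merged.

Second, I will subtract background from each channel and calculate R = VENUS/TagBFP for every nucleus.

Third, I will check the I1 and I2 labels against the direction of each plant's spiral. The outlines came from bud positions, so they were not chosen for their ratios.

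Fourth, I will take the median R in each patch and calculate d = R(I1) − R(I2) for each meristem. That gives me fourteen independent values, however many nuclei there are.

Fifth, I will average those differences and bootstrap the meristems for a 95% confidence interval. An interval wholly below zero supports stronger signaling at I1. If it spans zero, I will say that these images do not resolve a difference.

Finally, I will plot the paired values and color the two patches by 3 − R, after confirming that every ratio is below 3. The legend will say signaling rather than concentration, because degradation also depends on receptors. The images already in the folder are enough for this figure.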